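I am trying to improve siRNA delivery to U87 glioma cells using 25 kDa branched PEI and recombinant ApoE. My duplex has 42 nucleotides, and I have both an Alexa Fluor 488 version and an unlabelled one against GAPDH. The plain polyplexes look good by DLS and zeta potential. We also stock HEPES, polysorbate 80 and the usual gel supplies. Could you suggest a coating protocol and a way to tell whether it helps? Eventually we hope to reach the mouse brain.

The most important choice is to leave the polysorbate on the shelf. Although it is the customary first layer for ApoE on solid nanoparticles, a 0.1% precoat can leave polyplexes entering cells no better than naked siRNA. DLS and zeta readings can stay convincing, and ApoE binding can actually rise. Lower concentrations bring their own problem by destabilizing PEI complexes.

1. Work out the PEI from pmol siRNA × nucleotides × N/P × 43 g/mol, which gives picograms. One well at N/P 7 needs 50 × 42 × 7 × 43 = 632,100 pg, or about 0.63 µg.
2. Pipette it into the siRNA in 10 mM HEPES, pH 7.2, and allow half an hour for assembly.
3. Introduce ApoE at a final 12.5 µg/mL and leave the tube for an hour at room temperature. Try higher and lower amounts later.
4. In a 24-well plate, expose cells to 50 pmol labelled duplex per well for 24 hours, serum-free. Run free siRNA and volume-matched plain polyplexes in parallel.
5. Add trypan blue before cytometry so that you count internalized signal.
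6. For binding, spin down another batch twice, each time for 10 minutes at 12,500 g, and compare it with pure ApoE by SDS-PAGE.
7. Repeat the transfection with the GAPDH duplex and a non-targeting control to measure silencing.

Be prepared for an uptake gain of only a tenth or two, no visible Coomassie band and little knockdown. A largely hydrophobic polymer retains ApoE better and offers more room for improvement, although the supporting evidence is narrow. Receptor involvement is unconfirmed, and you can probe it by competition with receptor-associated protein.

Success in culture may not improve brain delivery, since polyplexes can collect in lung, spleen and liver. Adsorbed ApoE may come off in blood, making covalent attachment a sensible but untested option.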